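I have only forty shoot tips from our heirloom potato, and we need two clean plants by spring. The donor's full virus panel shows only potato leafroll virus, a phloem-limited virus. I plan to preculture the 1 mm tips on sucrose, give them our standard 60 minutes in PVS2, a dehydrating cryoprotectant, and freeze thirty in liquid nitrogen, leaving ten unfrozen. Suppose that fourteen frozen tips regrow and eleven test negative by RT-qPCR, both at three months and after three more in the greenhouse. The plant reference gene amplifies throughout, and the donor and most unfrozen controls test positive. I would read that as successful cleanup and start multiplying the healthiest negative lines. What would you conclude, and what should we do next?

Eleven negative lines would comfortably exceed the two required, provided that the negatives reflect absence of virus.

The main alternative is temporary suppression. Frozen tips regrow from few surviving cells, so young regenerants could carry too little virus to detect when compared with an established donor. That would weaken a single early test. Here, however, the same lines remain negative after three further months in the greenhouse, with developed phloem and time for residual virus to multiply. A lingering infection is possible but unlikely.

Regenerated tissue might also yield poorer RNA or more inhibitors, but the reference gene amplifies throughout. The assay could miss this particular isolate, except that the donor tests positive. Positive unfrozen controls further show that infection is detectable in plants raised from small tips. Another virus might survive a treatment that removes leafroll, but the donor's full panel found none.

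Excision, sucrose or PVS2 could account for some clearance independently of freezing, and any negative controls would fit that. Most controls remain infected, though, which points to a contribution from freezing. This makes biological sense, since freezing tends to kill the larger, vacuolated cells, including those of developing vascular tissue, while sparing the meristem, which lacks phloem. In any case, a clean plant is equally useful whichever step cleaned it.

Finally, regeneration could produce an off-type plant. Shoot tips regrowing from organised meristems generally stay true to type, and nothing described suggests callus or abnormal growth, so this gives no reason for delay. Choosing vigorous plants would bias an estimate of treatment effects on growth, but it is entirely appropriate when the goal is planting stock.

None of these alternatives undermines the proposed reading. It is very likely that the eleven lines are free of leafroll virus, and the repeat test after greenhouse growth has already supplied the confirmation that matters. Multiplication of the healthiest negative lines should begin now, as planned.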